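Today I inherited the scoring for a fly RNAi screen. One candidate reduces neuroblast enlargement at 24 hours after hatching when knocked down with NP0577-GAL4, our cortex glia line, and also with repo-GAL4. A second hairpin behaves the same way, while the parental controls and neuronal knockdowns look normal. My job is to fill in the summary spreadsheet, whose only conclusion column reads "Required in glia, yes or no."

Do I need anything else before answering? NP0577-GAL4 reaches some glia outside the cortex at this age, so crediting cortex glia specifically would mean first counting which cells it labels in these brains. But the column asks only about glia in general. Whichever glial subtype is responsible, the answer stays the same, and the repo-GAL4 result supports it directly. With two hairpins agreeing and clean controls, I have what I need. I will enter "yes" and move to the next candidate.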